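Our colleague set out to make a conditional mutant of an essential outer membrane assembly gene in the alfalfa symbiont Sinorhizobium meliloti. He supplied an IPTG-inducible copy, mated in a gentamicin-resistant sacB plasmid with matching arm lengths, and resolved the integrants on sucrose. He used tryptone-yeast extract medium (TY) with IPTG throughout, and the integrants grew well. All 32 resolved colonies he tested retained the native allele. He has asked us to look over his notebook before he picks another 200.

The telling detail is that an envelope mutant is being built in TY, a medium with little salt. Cells with altered envelope protein levels may tolerate steady growth there yet be lost during construction. In Caulobacter, OpgH depletion strains can be unobtainable in dilute PYE but recoverable in M2G minimal medium, even though they subsequently thrive in PYE with inducer. His healthy integrants offer little reassurance, especially as they still have the native gene.

Another 200 colonies would be a poor investment. At deletion frequency f, the chance of no hits among n independent colonies is (1−f)^n. His negatives already put f below about 9% with 95% confidence, far from the expected half. We recommend the following instead.

1. Choose a defined medium that supports the parent, such as M9 with glucose and the strain's usual biotin and trace supplements. Check that induction, gentamicin selection and sucrose counterselection work in it.
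2. Repeat the construction at 30°C in this medium and TY side by side. Keep each line on its own medium through mating, integrant selection, outgrowth, counterselection and patching. This matters most, because any stage could be the sensitive one.
3. Include IPTG everywhere, since a different medium cannot be expected to replace an essential protein.
4. Give the minimal plates several extra days, and pick small colonies as well as large ones.
5. Genotype about 24 sucrose-resistant, gentamicin-sensitive colonies per medium, with primers beyond the arms. If both sets are negative, revisit complementation and growth conditions.
6. Verify candidates by spot dilution and microscopy with and without IPTG.
7. Test whether the finished strain grows in TY with IPTG, but introduce later constructs in whichever medium allowed its recovery.

This is a cheap precaution borrowed from qualitative experience in another species, and the parallel attempt will show whether it helps here. Success would not prove an osmotic cause, because nutrients and growth rate also change.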